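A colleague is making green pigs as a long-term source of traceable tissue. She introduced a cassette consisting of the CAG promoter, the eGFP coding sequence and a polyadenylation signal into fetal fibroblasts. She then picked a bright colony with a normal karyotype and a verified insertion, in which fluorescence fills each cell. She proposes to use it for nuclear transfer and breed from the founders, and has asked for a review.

**Review:** The proposal is sound. Strong CAG expression is a concern in pigs when the product is the histone fusion H2B-eGFP. Those animals can look normal as newborns and then develop severe neurological disease at three to five months, probably because they make too much of a protein that is built into chromatin.

Her cassette encodes eGFP alone, and the signal throughout the cell is what a free protein should give. Pigs have tolerated CAG-driven free GFP, so she has no reason on this account to change promoters or accept a dimmer reporter. Whole-cell fluorescence also suits her aim of recognizing donor tissue.

She should proceed with nuclear transfer from the chosen colony and freeze backup vials. Once piglets arrive, she should genotype them, provide the usual veterinary monitoring for a new line, and confirm expression in the tissues she intends to use. Frozen sections will show GFP directly, whereas paraffin sections need an anti-GFP antibody. Healthy founders can then be mated to wild types, with about half the offspring inheriting a single insertion.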